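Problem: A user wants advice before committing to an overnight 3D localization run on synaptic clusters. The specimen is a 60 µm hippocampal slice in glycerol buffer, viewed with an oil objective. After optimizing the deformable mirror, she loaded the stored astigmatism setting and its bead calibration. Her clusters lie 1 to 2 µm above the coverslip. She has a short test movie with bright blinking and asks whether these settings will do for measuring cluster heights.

The usual approach is to keep the stored astigmatism and bead calibration, and its flaw appears tens of micrometres into mismatched tissue. There, higher-order spherical aberration left after correction rounds the spots and compresses z, so the astigmatism must be raised with depth. These clusters, however, are within 2 µm of the coverslip. The aberration depends on the distance to the focus, and tissue beyond it does not add to that path. Keep the stored settings, confirm that spots elongate in perpendicular directions on either side of focus, and start the run.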